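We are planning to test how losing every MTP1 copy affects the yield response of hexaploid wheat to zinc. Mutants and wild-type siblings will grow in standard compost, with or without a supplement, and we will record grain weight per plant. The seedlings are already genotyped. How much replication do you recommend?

No amount will rescue that design, because the mutants will probably be barren in both treatments. Background zinc in compost is enough to destroy their male and female fertility, and they cannot self even in soil containing half that level.

Change your control condition. Wash all soil off the young roots, transplant into equal parts sand and perlite, and supply a balanced feed with 0.005 µM zinc sulfate thrice weekly through maturity. Verify that this restores grain in your background, as few plants have been tested, then pilot higher doses from there.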